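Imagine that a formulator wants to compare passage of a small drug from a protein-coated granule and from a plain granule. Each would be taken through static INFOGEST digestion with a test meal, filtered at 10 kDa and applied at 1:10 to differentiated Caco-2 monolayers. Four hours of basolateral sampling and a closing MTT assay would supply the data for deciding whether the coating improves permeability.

Write the observed flux as J = (P + L) × C, where C is the apical concentration, P is permeability through an intact monolayer and L is added leakage. J/C estimates P only when L is small.

MTT cannot establish that. Food digests prepared this way lower transepithelial electrical resistance (TEER) within 2–4 hours, usually with viability apparently preserved. Expect the same risk with a drug present.

To limit L, filter at 3 kDa, which protects the barrier better for reasons still unsettled, and dilute 1:10. Filtration may also change C, so assay the drug before and after.

To watch for L, note that TEER also depends on each well's initial tightness and on handling. Both are allowed for in R = (TEER ÷ starting TEER) ÷ (control TEER ÷ starting control TEER), using identically washed medium-only controls. Leaks can be temporary, so calculate R midway and at the end.

Results are mixed across laboratories, so verify both formulations on your cells. Dilute and retest any that fail. Compare permeabilities once drug recovery is sufficient, both R values reach 0.80 and viability reaches 80% of control.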